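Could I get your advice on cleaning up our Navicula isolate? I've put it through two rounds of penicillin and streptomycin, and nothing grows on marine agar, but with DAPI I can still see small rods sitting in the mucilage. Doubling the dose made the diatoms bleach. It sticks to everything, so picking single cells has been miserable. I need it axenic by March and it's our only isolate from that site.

Your best bet is to strip off the mucilage, then give a short treatment with different antibiotics. The rods are probably sheltered or resistant, and streptomycin is the likely cause of the bleaching because it affects chloroplast ribosomes.

1. Put untreated backups in two separate incubators first, and work only on subcultures.

2. Scrape up a young, growing culture and vortex for a minute. Try portions with 0, 10, 30 and 60 seconds in a sonicating bath, and use the longest treatment that leaves most cells intact and gliding.

3. Wash with about 100 mL of sterile medium over a 3 µm polycarbonate filter, keeping it wet. If rods remain attached, try a minute in 20 µg/mL Triton X-100 on one portion and rinse well.

4. Treat separate wells with cefotaxime at 100, 250 and 500 µg/mL under normal light. Transfer cells to antibiotic-free medium after one, three and five days, so you have several chances of catching live diatoms without bacteria. Freshly prepared imipenem at about 100 µg/mL is a good second choice.

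5. Spot the survivors onto 1% agar made with f/2 plus silicate. Navicula will often glide away from its bacteria. After one to two weeks, cut tiny blocks from the advancing edge and drop them into liquid medium, which avoids cells sticking in pipettes. If they won't glide, streak for colonies. Start 12 to 24 lines.

6. After three antibiotic-free transfers, check with DAPI, including old cultures where survivors have had time to multiply. Marine agar already misses these rods, so add tenth-strength marine broth held for three weeks. Confirm the best lines by 16S amplicon sequencing, since chloroplasts also give a band in ordinary 16S PCR.

Allow eight to ten weeks, and plate some washed, untreated cells now, as gliding alone may do it. If the diatoms decline only once clean, they may have relied on the bacteria for vitamins, so try fresh B12, biotin and thiamine.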